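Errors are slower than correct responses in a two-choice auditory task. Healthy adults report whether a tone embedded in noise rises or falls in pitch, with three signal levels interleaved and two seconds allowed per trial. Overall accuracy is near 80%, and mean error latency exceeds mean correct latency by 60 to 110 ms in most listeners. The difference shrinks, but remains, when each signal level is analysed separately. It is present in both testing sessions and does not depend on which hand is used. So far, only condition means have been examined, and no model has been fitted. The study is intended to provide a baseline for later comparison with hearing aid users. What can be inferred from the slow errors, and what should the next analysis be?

Slow errors are normal in difficult perceptual tasks where people favour accuracy. Part of your effect comes from pooling, since weak signals produce both more errors and longer latencies. The remainder most likely reflects variation in evidence quality between trials, from the noise sample or attention, which a diffusion model captures as drift rate variability. Growing urgency or collapsing decision boundaries can also produce it, since even an unpenalized deadline can make people accept less evidence as time runs out. Means alone cannot separate these accounts.

Next, plot the 0.1, 0.3, 0.5, 0.7 and 0.9 latency quantiles for correct and error responses, by listener and signal level, using only medians where errors are scarce. Count missed trials and check rising and falling tones separately for response bias. Urgency is not universal and may not arise in your task, so also plot accuracy against latency. A decline to roughly chance at the deadline, even for strong signals, together with very few misses would favour it. If responses finish well before two seconds, deadline pressure is less plausible.

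Then fit a hierarchical diffusion model with drift depending on signal level, comparing versions with drift variability, collapsing boundaries and both. Check that they reproduce the error quantiles, miss rates and late accuracy, and use simulations to see whether your trial counts can distinguish them. If they cannot, use the drift variability version and check that your conclusions hold under the other.

Use the two sessions to estimate parameter reliability for the baseline. Also pilot the deadline with a few hearing aid users, who may respond more slowly, and match the groups for age, which affects both caution and non-decision time.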